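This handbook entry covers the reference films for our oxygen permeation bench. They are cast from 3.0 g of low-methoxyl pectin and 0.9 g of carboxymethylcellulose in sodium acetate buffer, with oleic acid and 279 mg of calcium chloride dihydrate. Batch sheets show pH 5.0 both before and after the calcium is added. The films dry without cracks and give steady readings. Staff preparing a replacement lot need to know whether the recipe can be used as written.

A hasty review would reject the chloride and promise a much tighter film from another salt. That concern applies to unbuffered blends, where chloride lowers the pH to pectin's pKa of about 3.5. There, equimolar calcium propionate or acetate raises the pH and tends to reduce oxygen permeance, probably by freeing more carboxylates for crosslinking. Our mixture stays at pH 5.0, so its pectin is already about 97% ionized. Use the recipe as written.

1. Dissolve the polymers in the usual buffer, because it holds the pH, and add the oleic acid.
2. Add the dissolved chloride slowly at 75 °C with brisk stirring to prevent lumps, and mix for 30 minutes.
3. Cool and record the pH, since a fall toward 3.5 would indicate faulty buffer.
4. Cast and dry at 40 °C for 18 hours, so that lots share one drying history.
5. Check replicates against the previous lot at equal humidity, using permeance times thickness to allow for casting differences.

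Reports on salt effects vary, so test any proposed substitution against equimolar chloride films first.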